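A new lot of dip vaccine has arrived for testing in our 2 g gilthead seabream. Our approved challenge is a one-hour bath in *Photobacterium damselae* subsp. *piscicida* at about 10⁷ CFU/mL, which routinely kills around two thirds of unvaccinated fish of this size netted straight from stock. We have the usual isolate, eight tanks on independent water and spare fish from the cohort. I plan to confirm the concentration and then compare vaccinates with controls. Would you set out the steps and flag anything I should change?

Keep your existing challenge. Immersion becomes unreliable when too few bacteria get through the skin, as appears to happen with two-minute baths in intact yellowtail kingfish. There, stronger suspensions help little, and a small tail cut under anesthesia is used to provide entry. Your hour-long bath already kills about two thirds of unwounded seabream, so entry is clearly adequate. Leaving the skin whole also lets any protection acting there count toward the result.

1. Vaccinate one randomly chosen group and sham-dip another, handling them alike. Wait the specified period for immunity to develop.
2. Roughly three weeks before challenge, expose unvaccinated spares for an hour to your customary concentration and to one on either side of it. About 20 fish per level, over two tanks, is a reasonable check on this cohort.
3. Look for increasing mortality across those levels, and retain the one that gives about 60–80%.
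4. Code the groups so that staff cannot identify the vaccinates. Bathe both for one hour with aeration, matching stocking density and temperature, and confirm the exposure by plate count.
5. Randomly assign three tanks to vaccinates and three to controls. Use the remaining two for fish bathed in sterile seawater, which will show any losses from handling.
6. Maintain your normal temperature and observation period. Net gently and write down accidental injuries, because damaged fish may be infected more readily.
7. Remove and euthanize moribund fish, scoring them as deaths. Examine them and the final survivors by kidney culture and PCR.
8. Work out relative percent survival from 100 × (1 − vaccinated mortality/control mortality), and account for tank as the unit of replication when estimating uncertainty.

If the control tanks agree with one another and fall in their customary range, and the sterile-bath fish stay well, you can interpret the result as you normally would.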